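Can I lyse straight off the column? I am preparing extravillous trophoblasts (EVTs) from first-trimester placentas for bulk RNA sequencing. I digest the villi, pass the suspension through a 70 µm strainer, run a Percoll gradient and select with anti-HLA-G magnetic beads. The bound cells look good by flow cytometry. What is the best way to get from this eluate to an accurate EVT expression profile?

An HLA-G eluate from digested villi contains pieces of syncytiotrophoblast (STB) as well as EVTs. These weakly HLA-G-positive fragments are roughly 25–80 µm across and can survive straining, Percoll and selection. Each has about 5–15 nuclei, so even a few add substantial syncytial RNA. Your cytometer may gate them out or score them as positive, and another column may simply catch them again.

You need to look at the eluate and separate it by size before lysis.

1. Elute into about 1 mL of cold buffer and keep it on ice.
2. Stain an aliquot with Hoechst and view it by bright field and fluorescence. Score several hundred objects as small mononucleated cells or large bodies with nuclei sharing one cytoplasm, and measure both kinds.
3. Spread the suspension thinly in a dish and remove the fragments with a micropipette under the microscope. For low-input libraries, collect the small cells instead. Save some fragments as an STB reference.
4. If there are too many to pick, try a mesh between the measured sizes, around 20 µm, and check for loss of large EVTs. A 40 µm mesh lets smaller fragments through.
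5. Count again. Zero fragments in 600 objects puts them below about 0.5% with 95% confidence. Set aside an aliquot for HLA-G and hCGβ staining.
6. Spin at 300 × g for 5 minutes at 4°C, wash with 1 mL of cold PBS, spin again, aspirate and lyse immediately.

Expect high HLA-G and MMP2, with CGB-family transcripts far below your reference. CSH1 and PSG genes cannot establish contamination because EVTs express them too. Use VIM, CD68 and HBB to check for stromal, macrophage and erythroid carryover.

The evidence for this carryover and for picking is limited, and the mesh and volumes need validating. Let your own counts guide each preparation.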